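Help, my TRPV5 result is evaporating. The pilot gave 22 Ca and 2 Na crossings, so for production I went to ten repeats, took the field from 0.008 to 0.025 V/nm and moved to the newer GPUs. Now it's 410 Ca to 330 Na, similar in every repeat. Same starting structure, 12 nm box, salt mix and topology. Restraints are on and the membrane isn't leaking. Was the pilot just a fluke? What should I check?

The higher field is the likeliest cause. Across a 12 nm box, you went from about 96 mV to 300 mV, and simulated calcium selectivity can largely vanish by 200 mV, though the threshold varies with channel and force field. Selectivity depends on calcium lingering in the filter and excluding sodium, and a strong field probably weakens that block or helps sodium slip past. A fluke is unlikely: 2 sodium crossings in 24 gives a 95% interval of roughly 1 to 27% sodium, against 45% in production.

The deciding test is three or four repeats at 0.008 V/nm on the new GPUs, each at least as long as the pilot. While those run, check the following:

- Compare calcium occupancy in the filter. Sodium passing during more frequent calcium vacancies supports the voltage explanation.
- Compare filter width and hydration, since backbone restraints still let the filter aspartates move. If they splay at 300 mV, restart from the original equilibrated structure.
- Run both datasets through the same counting script at the same frame spacing, because faster ions can be missed or confused with periodic jumps.

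If selectivity returns, do production at about 100 mV or less, gaining events through longer runs and more repeats. Aim for 20 to 30 sodium crossings in total, which pins the ratio to about 20%. Report the 300 mV set separately as voltage dependence of the model, ideally adding a point at 0.015 V/nm.

If it doesn't return, compare the run inputs and software versions, then run the original pilot input on both machines. The GPUs themselves are an unlikely culprit.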